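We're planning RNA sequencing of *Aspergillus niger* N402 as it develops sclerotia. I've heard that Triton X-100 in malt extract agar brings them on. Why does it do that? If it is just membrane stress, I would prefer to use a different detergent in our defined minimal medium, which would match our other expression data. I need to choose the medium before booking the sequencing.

Nobody knows how Triton induces sclerotia, so there is no established mechanism from which to choose a substitute. What is known is practical. N402 forms them all round its colonies on malt extract agar with 1% Triton, whereas six days on the plain agar does not give that response. Bench experience is that even Triton fails on minimal medium, so your alternative could leave you with no sclerotia to sequence.

Use malt extract agar with 10 mL Triton X-100 per litre, and pour matching plates without it. Spread about 25–100 conidia per plate and incubate at 30°C under consistent lighting. Examine the colonies under a stereomicroscope as you sample, including on day 6, and keep spare plates until day 14 for later development.

Differences between the two media may include detergent responses unrelated to development. Therefore collect sclerotia and nearby mycelium separately from the Triton plates, along with mycelium of the same age from plain plates. Do this in about three independent runs, and describe the result as expression during Triton-induced sclerotium formation.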